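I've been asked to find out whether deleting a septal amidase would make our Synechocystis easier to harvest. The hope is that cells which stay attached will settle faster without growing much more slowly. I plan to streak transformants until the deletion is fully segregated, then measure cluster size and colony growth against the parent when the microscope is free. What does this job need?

First, I must image each isolate as soon as it is fully segregated, and write down how many streaks that took. Waiting for a convenient microscope slot would add transfers whose effect I couldn't reconstruct.

My reason is that amidase-deficient Campylobacter jejuni grows faster and loses its longest chains as it is passaged on plates, although sequencing shows no suppressor. The support is bench impressions and micrographs from a single strain. It doesn't tell me whether a cyanobacterium will shift or hold steady, so I won't assume either. If mine did shift, a late measurement alone would understate both the clustering and the growth cost of the deletion.

I'll record colony size, texture and the largest clusters beside the parent, keeping clumps in the fields I photograph. Then I'll restreak five times and repeat at the same plate age and illumination. The earliest segregated isolates will supply my estimate of severity, with their descendants reported next to them to show what a maintained strain offers for harvesting.

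I'm booking the microscope for the week of the segregation PCR.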